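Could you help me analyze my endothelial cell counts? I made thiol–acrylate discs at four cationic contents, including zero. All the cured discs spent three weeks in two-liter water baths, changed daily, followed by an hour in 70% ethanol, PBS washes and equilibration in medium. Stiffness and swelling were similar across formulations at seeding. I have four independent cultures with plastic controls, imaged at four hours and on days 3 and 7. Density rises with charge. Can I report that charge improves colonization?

Yes, provided the usual analysis supports the trend. Charge can look misleadingly important when cured gels get only a brief rinse, probably because residues hinder attachment and strong charge offsets them. Your finished discs had three weeks of daily water changes and then ethanol, so they were already thoroughly extracted. You have no need for another purification experiment.

Average the fields within each disc, then the discs within each culture, giving four biological replicates per formulation. Analyze day-seven live density by ANOVA, with cationic content as the factor and culture as a block. Check the residuals, and log-transform if the scatter grows with the mean. Compare each charged gel with the neutral one using Dunnett's test, and give effect sizes with confidence intervals.

Use the four-hour counts to see whether the advantage begins at attachment, and show spreading and the plastic controls alongside. Describe the soaking and the mechanical measurements in your methods, and state the conclusion for these cells in this medium.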